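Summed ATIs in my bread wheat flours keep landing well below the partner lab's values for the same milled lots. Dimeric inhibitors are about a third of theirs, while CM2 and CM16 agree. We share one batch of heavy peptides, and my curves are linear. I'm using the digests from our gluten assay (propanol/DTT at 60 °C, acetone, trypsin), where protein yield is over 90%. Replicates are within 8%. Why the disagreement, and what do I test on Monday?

Your gluten prep probably under-recovers the salt-soluble dimeric inhibitors 0.19 and 0.53. Mild bicarbonate can recover more of them, while CM2 and CM16 come out about the same either way. This doesn't hold in every lab, so check it on your flour. Gluten dominates total yield, and heavy peptides cannot correct earlier losses. Incomplete digestion is the next suspect.

On Monday, run one flour in triplicate alongside your usual prep:

- Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 30 minutes, room temperature). Pool and dry, then denature, reduce, alkylate and digest without precipitation. If the dimers recover, adopt this prep for ATIs.
- Digest your usual flour residue and dried acetone supernatant to locate any loss.
- Give your usual pellet 8 M urea, fresh reduction and alkylation, then dilute for Lys-C and trypsin. An increase implicates pellet solubility or digestion.

If nothing changes, swap digests with the partner and compare which peptides and isoforms you each sum.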